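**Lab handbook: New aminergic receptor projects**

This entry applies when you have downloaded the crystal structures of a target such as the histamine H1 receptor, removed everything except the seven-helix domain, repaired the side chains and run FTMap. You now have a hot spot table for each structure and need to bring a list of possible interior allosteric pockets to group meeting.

1. Ignore the 16-cluster rule for soluble proteins, because potent GPCR modulators often occupy weaker hot spots.
2. List pockets containing hot spots 0 to 2 in any structure, because counts depend on conformation and competing sites.
3. Add FTSite's three best sites, because FTMap alone misses some.
4. Pool same-cavity hot spots within about 5 Å and rerank before rejecting anything, because signals can split. This step is lightly tested, so try it on a known site.
5. Label the entries as candidates, because rank does not prove binding.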